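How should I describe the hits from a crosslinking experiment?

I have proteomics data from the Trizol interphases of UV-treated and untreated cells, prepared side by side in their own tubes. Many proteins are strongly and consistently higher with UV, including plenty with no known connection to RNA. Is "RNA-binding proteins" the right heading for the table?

Use "UV-enriched candidates." Irradiation also raises the amount of unattached protein reaching the interphase, so your control understates background, however consistent the hits look.

To earn the stronger heading, combine equal amounts of SILAC-labeled irradiated and unirradiated cells before extracting. Both labels then share the same carryover, and excess irradiated signal estimates bound protein. Next, immunoblot equal portions of purified complexes with and without RNase. Call a protein a binder only if removing RNA strengthens its band at the expected mass. An unchanged band leaves binding unproven, though still possible.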